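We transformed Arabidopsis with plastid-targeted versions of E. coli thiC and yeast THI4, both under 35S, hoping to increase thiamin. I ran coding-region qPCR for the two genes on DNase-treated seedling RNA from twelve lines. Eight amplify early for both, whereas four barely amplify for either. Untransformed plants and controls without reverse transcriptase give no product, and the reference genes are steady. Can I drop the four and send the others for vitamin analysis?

Rank the lines on the qPCR you already have, and advance the eight that express both genes. For each gene, subtract the mean reference Ct from the target Ct, then subtract the corresponding value for a modest but clearly expressing line. Relative expression is 2^(−ΔΔCt), provided amplification efficiencies are close to 100%. Untransformed plants cannot be the calibrator because they have no signal.

Coding-region assays mislead when a plant carries extra copies of its own genes. With added Arabidopsis THIC and THI1, both totals can look normal despite a more than tenfold gain in free thiamin. The native copies apparently decline, including THI1, which has no riboswitch. Your genes come from a bacterium and a yeast, and the blank untransformed control shows that your primers already detect only the transgenes. A weak signal therefore means weak expression, and no additional primers are needed.

Set the four aside. For the others, request separate values for free thiamin and its two phosphate esters, plus their molar sum, since expression does not guarantee vitamin accumulation.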